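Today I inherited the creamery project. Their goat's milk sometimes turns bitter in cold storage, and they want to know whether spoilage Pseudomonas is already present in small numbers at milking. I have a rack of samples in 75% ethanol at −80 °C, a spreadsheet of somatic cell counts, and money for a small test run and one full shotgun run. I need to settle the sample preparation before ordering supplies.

A hasty report could call Pseudomonas absent when goat DNA had simply taken nearly all the reads. It could also call it present when the reads came from the kit.

For the first problem, I'll start with selective host lysis. My instinct says that ethanol-damaged bacteria will lose their DNA to the nuclease, but depletion can still reveal a scarce Gram-negative organism after this storage. I'll spin 4 mL of mixed sample at 16,000 × g, remove all the supernatant and resuspend in 200 µL of PBS. Then I'll complete HostZERO depletion before bead beating for 3 minutes at 50 Hz in a precooled mill.

For the second, I need sequenced blanks from each kit, since Pseudomonadaceae are common reagent contaminants.

Support for ethanol tolerance is limited to Brucella and this kit, so I can't assume that Pseudomonas escapes losses. My test run will compare depleted and undepleted halves, including unspiked milk and milk spiked before adding ethanol. I'll commit if Kraken2 hits, confirmed by BLAST, rise per million reads and stand well above the unspiked milk and blanks.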